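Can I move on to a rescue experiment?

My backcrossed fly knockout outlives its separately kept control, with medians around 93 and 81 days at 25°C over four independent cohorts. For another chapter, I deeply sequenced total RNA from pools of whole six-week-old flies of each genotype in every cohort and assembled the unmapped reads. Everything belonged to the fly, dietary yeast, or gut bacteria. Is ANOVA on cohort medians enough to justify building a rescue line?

Best answer: Separately kept fly stocks can carry different infections, so a lifespan gap can belong to the stock and have nothing to do with the gene. Nora virus is a common, usually unnoticed example. Limited evidence suggests that an infected control can give a mutant an apparent advantage of roughly 30–60%. With untested stocks, especially a control living only 45–60 days, you would screen every line by RT-qPCR, bleach embryos if any were positive, restore bacteria without feces from untested flies, and keep retesting for reinfection.

Your sequencing has already answered that question. Nora is an RNA virus that tends to be abundant in old infected flies. You sampled whole, aged animals from the actual cohorts and identified the reads that did not map, and no virus was there. Your control's lifespan also fits a healthy stock, so there is no reason to clean and repeat.

Run the ANOVA with four medians per genotype and cohort as a block, correcting for multiple comparisons if you make several. If it supports the difference, build the rescue line.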